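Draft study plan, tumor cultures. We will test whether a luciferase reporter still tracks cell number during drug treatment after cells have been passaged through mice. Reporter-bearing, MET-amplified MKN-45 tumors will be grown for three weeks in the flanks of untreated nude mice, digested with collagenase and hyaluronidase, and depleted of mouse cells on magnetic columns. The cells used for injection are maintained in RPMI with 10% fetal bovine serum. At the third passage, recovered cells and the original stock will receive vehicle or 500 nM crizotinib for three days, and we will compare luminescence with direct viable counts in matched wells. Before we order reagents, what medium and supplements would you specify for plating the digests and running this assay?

Although these cells will come out of a tumor, they are an established line that grew in RPMI with serum only three weeks earlier. That short stay in untreated mice is unlikely to create new growth requirements, and amplified MET signals without added HGF.

The temptation is to help the digests along with a rich primary tumor medium. However, extra growth factors should add little while MET is already driving proliferation, and could matter greatly once it is inhibited. EGF or FGF can feed the same downstream pathways through other receptors, potentially rescuing cells from crizotinib and shrinking the response over which you want to test the reporter. Using them only for recovery would also give the two populations different culture histories.

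Serum involves a similar tradeoff. At one or two percent, starvation could change luciferase expression per cell independently of the drug. At twenty percent, growth would probably gain little while drug binding and survival signals increased. At ten percent, I expect 500 nM crizotinib to inhibit this line strongly over three days.

Mouse fibroblasts could add counts without adding light, but column depletion and three passages alongside a vigorous cancer line should leave few, so selective medium seems unnecessary. Digestion stress should also have faded by then, and these cells should recover without a ROCK inhibitor. Reporter selection antibiotic could conceal the very loss of expression you want to detect.

Order RPMI 1640 with 2 mM glutamine, 10% fetal bovine serum from one lot, 100 U/mL penicillin and 100 µg/mL streptomycin, with no other supplements. Use it from plating through the assay, and carry the original stock alongside in the same medium. Because MKN-45 grows partly in suspension, retain the floating cells at medium changes and include them in both readouts. I am confident this will support recovery and a fair comparison, though whether light still tracks cell number remains for your experiment to show.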